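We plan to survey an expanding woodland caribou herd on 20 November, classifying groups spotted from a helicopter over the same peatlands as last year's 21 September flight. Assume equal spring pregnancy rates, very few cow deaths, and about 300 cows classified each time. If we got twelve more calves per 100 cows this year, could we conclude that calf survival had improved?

Best answer. People will ask whether more calves were born, but your equal pregnancy rates largely dispose of that.

Look instead at how animals get into your sample: they have to be noticed, at two different times of year. When the accessible portion shifts, the reading can shift with no change in the whole. On blood-separating strips, for instance, plasma cut from beside the red cells yields more protein than the same plasma farther along.

Your dates are two different cuts through the herd. Observed calf:cow ratios can increase as autumn passes, even with calves dying, possibly because their mothers take longer to join noticeable groups. In an expanding herd, sixty days could add nearly twenty calves per 100 cows, although that rests on one region. Your twelve could be entirely timing.

So don't argue that the late flight strengthens your case. Fit past growth-period ratios against survey day and year, then subtract sixty times the daily slope. Repeat at both confidence limits and include sampling error. Without local records, try additions of roughly 3 to 19 as scenarios. Twelve lies within them, so you would report that improved survival is not established.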